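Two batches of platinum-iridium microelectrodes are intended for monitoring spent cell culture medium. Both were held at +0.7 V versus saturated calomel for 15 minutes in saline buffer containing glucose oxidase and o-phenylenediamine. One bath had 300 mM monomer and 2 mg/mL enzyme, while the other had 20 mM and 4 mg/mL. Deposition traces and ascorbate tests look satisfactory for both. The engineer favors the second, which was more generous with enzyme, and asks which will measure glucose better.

Begin with what deposition produces. Polymer grows until it insulates the wire, trapping some enzyme along the way. Sealing needs little monomer, but trapping can need much more.

The trapped enzyme converts glucose into a peroxide signal with current density

J = Jmax/(1 + KM/[glucose]).

Well below KM, this becomes J ≈ (Jmax/KM)[glucose]. Ascorbate bypasses the enzyme and contributes JA = P × Jbare, where P is the film's permeability. The relative interference is therefore

JA/J ≈ P × Jbare × KM/(Jmax × [glucose]).

The engineer's ascorbate test supplies only P, and the deposition traces cannot supply the rest. Dilute monomer can lower Jmax by an order of magnitude or more and also raise KM, leaving P unchanged. Extra enzyme in the bath cannot be assumed to compensate, since at 300 mM about 1 mg/mL may already suffice.

Provisionally prefer the 300 mM batch. Calibrate several electrodes from each batch toward saturation, fit Jmax and KM, and select the lower measured JA/J at the medium's concentrations. This check matters because reports conflict, and no minimum adequate monomer concentration is established.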